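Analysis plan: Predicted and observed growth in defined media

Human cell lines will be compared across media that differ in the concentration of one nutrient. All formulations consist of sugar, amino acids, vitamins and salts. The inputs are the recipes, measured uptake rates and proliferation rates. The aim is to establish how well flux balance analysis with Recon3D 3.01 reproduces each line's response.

None of these media provides lipid, so the reconstruction must first be repaired. Its phospholipids are assembled from three generic acyl species that it cannot derive from real fatty acids. Ordinarily, a triglyceride sink masks this by importing material. Retaining the sink falsifies the nutrient budget, while simply removing it abolishes growth.

After closing sinks, demands and uptake of everything but oxygen and medium constituents, we will add these cytosolic reactions:

- Oleoyl-CoA + stearoyl-CoA + palmitoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

Where a line's fatty acid profile is known, it will set the donor proportions, with CoA conserved. Temporary demands will establish that each donor can be formed, bearing in mind that the linoleate isomer is not made by human cells. We will then require phospholipid synthesis and growth in medium, and no ATP or carbon output in the absence of uptake.

Nutrient comparisons will follow under measured uptake bounds. Restored growth will not be taken as evidence for particular lipid fluxes. Any other model release will be tested for the gap before it is altered.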